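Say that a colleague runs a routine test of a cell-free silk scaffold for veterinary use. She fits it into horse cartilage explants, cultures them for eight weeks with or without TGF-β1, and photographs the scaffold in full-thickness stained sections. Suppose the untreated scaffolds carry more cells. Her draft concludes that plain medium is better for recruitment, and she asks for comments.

The conclusion needs a second reading from the same slides. During prolonged culture, untreated cartilage can erode more than treated cartilage while also having more cells on its implant. Her apparent winner could therefore be the group in worse condition. Reports from different labs are mixed, so she should look at her own horse tissue.

Have her code the slides and rate each articular surface against freshly fixed cartilage. Smooth is 0, a missing lamina splendens is 1, moderate superficial erosion is 2 and total surface loss is 3. She should then plot scaffold counts against these ratings across horses, separately for each medium.

If the two climb together and cells trail from the surface, erosion is probably confounding the comparison. If they are unrelated, or cells cover scaffolds beside intact surfaces, she should investigate the cut edge and direct TGF-β1 effects.

The revised draft should show both readings with no correction for erosion, which might erase true inhibition. If erosion differs between media, she should replace the ranking with a description of both outcomes.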